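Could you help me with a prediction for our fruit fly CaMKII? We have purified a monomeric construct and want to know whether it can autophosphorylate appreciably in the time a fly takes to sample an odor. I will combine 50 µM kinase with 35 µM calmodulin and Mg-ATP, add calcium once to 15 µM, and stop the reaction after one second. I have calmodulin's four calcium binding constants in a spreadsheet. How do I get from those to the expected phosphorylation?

The usual route computes fully loaded calmodulin at equilibrium, which can overpredict phosphorylation a hundredfold or more with so little calcium and time. Both lobes are probably seldom full together. Allowing only fully loaded calmodulin to bind errs severalfold downward, nowhere near enough to compensate.

Instead, integrate rate equations for zero, one or two ions on each lobe, both on and off the kinase. Conserve your 15 µM calcium, let bound subunits pair and phosphorylate, and read the output at one second. Those factors are unvalidated model estimates, so check against a measured time course.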